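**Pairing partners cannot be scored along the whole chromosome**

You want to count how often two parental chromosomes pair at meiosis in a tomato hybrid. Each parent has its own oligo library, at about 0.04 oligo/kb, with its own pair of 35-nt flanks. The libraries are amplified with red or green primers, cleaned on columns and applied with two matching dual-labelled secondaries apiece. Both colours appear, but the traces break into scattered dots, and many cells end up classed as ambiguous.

**Likely cause.** Half the sites available for secondaries are empty. A PCR product exposes two flanks on one strand and their reverse complements on the other, and both strands bind the chromosome. Each colour therefore needs four secondaries, making eight here. Simply discarding ambiguous cells could bias the pairing frequency towards easily seen configurations.

**Why it gets missed.** Adding oligos that complement each other looks wasteful. Some can anneal in the mix, yet the full set still paints more brightly when denatured with the probe. The ceiling is 1 + 2 × (flanks occupied) dyes per strand, so it rises from three to five. The real gain may be smaller.

**Remedy.**

1. For each library, shorten both flank sequences by the 2 nt adjoining the genomic segment.
2. Obtain these 33-mers and their reverse complements, labelled at both ends with that library's primer fluorophore.
3. Combine each set of four as a 10 µM working premix.
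4. Amplify with labelled 20-nt flank primers and column-purify. Exonuclease treatment is unnecessary.
5. Use about 1 µL of each probe and each premix in your formamide, SSC and dextran sulfate mix, keeping the total at 18–20 µL.
6. Denature the complete mixture and put it on the denatured slide. Incubate overnight at 37°C, then wash as usual. One hybridization is enough.

**Before scoring.** Support for this approach is narrow, so validate it on your meiotic spreads. Photograph slides with zero, two and four secondaries per colour at one exposure, look for increasing brightness on the sparsest arm, and adjust amounts against background. Parent-specific segments should be about 42 nt long with at least three differing bases. Check for cross-hybridization in the F1, then count pairing. Gaps over repeats that lack oligos will persist and do not indicate pairing failure.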